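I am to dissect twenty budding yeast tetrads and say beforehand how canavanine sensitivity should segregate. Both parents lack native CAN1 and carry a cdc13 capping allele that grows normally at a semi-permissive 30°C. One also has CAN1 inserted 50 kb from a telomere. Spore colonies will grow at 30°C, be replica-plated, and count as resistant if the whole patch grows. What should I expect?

A second CAN1 copy would spoil the ratio, but both parents lack the native gene. More interesting is that healthy growth describes the bulk of a population and can conceal an unusual few. I think of cochlear recordings, where strong hair cell currents that are out of phase add up to very little.

Here the hidden cells would have hypermutable single-stranded DNA, which can reach past 70 kb despite normal growth, raising mutation about fourfold at 50 kb and fading out by about 90 kb. That matters when rare mutants are what gets counted. I am scoring whole patches, however, and four times a rate below one in a million divisions still leaves virtually every cell sensitive. At worst I'll see an occasional resistant speck.

I'll predict two sensitive and two resistant spores per tetrad, and dissect, replica-plate and score as usual.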